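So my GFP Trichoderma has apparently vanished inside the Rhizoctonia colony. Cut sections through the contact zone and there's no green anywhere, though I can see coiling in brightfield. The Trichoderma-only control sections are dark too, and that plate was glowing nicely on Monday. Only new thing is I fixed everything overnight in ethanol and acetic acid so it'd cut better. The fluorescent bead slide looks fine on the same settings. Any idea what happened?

The fixative almost certainly killed the GFP fluorescence. Ethanol with acetic acid denatures the protein, which explains why your control went dark while the beads look fine. The Trichoderma is very likely still there, as the coiling suggests.

To confirm, mount a little live mycelium in water beside some given 30 minutes in your fixative. If the live sample is also dark, try the young colony margin or a fresh subculture from stock, since old hyphae often fade.

For the next attempt, I'd use one of these:

- Live imaging is simplest and gives the best signal. Grow both fungi on a thin layer of low-nutrient agar, cut out the contact zone and invert it onto a coverslip.
- If you need sections, fix in fresh, methanol-free 4% paraformaldehyde in PBS at pH 7.4 for 30 to 60 minutes, then wash well. Embed in about 4% low-melting agarose and cut at 50 to 100 µm on a vibratome.
- For thinner sections, fix the same way, soak overnight in 30% sucrose at 4 °C and cryosection.

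Avoid alcohol dehydration, paraffin and glutaraldehyde, the last because it autofluoresces. Mount in a neutral aqueous medium, and run the Trichoderma-only control through first. Include Rhizoctonia alone too, because its older hyphae can autofluoresce.

Your existing sections are unlikely to glow again, but anti-GFP immunostaining may work if they're precious, usually after partial wall digestion. Otherwise, stain them with cotton blue to document the coiling, since the much broader Rhizoctonia hyphae are easy to distinguish.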